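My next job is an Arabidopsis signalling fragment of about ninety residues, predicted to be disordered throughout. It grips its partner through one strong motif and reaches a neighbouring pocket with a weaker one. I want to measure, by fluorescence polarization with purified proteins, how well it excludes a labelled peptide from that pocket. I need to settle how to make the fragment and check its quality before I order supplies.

The usual route would be urea purification followed by a pulldown, but a pulldown can succeed on the strong motif alone. With His-TAT-NOS1AP[400–506], a denaturing protocol leaves nNOS binding fairly good while weakening competition for the PDZ pocket about thirtyfold. I can't assume my plant fragment shares that defect, but a disorder prediction doesn't excuse me from checking.

So I'll start from a working native protocol with lysozyme lysis. I'll measure the labelled peptide's dissociation constant with my batch of partner, hold both at fixed concentrations, titrate the fragment, and fit its competition constant using that value.

If yield forces me into urea, I'll still make a little native protein from the same construct. I'll confirm the urea product's intact mass and run both titrations on one plate, in one buffer, at matched soluble concentrations. A gap would implicate the protocol as a whole, since lysis and buffers differ too. I'll report the native value and use urea material only if its competition matches.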